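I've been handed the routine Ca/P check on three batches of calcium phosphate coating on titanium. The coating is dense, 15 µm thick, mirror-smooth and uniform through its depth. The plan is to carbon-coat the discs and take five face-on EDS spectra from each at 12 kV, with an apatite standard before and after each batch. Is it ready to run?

Instrument drift is the obvious concern, but the bracketing standards would reveal it.

I am measuring a coating from above, though, and that can confuse structure with composition. Rough anodized layers can read about 0.5 higher that way than in section. For that to happen, the beam has to reach a different layer or, more speculatively, meet calcium-rich deposits or relief that absorbs phosphorus X-rays.

Here it penetrates roughly 1–1.5 µm, a tenth of the thickness at most. The surface is smooth, and the top is the same material as the interior. A thick, flat, uniform layer is just what ordinary EDS quantification assumes, so I'll run the plan as written and report each batch's mean and spread.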